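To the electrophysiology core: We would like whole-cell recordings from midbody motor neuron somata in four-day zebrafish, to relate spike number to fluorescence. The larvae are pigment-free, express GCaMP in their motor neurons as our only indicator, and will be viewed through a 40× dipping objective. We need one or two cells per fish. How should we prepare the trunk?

Reply: Pigment over the cord is the usual concern when aiming a pipette, but your fish have none.

The choice is how much tissue to remove, which matters whenever anatomy decides where a label goes. With a bath-applied AM indicator, peeling only the skin gives mostly motor neuron labeling, probably because dye enters by the axons in the muscle. Digging further could sever that supply and let dye into interneurons.

Both risks require a dye arriving from outside. Your cells make their own indicator, so opening the trunk cannot change which ones contain it, and your pipette does need a clear path.

Use the standard patching dissection. Anesthetize and pin the larva, peel the skin, paralyze it, and gently remove the muscle over one or two segments. Then approach a healthy fluorescent soma, and image it while evoking spikes with current steps.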